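Dear student,

A faulty DNA construct will fail in every dish of malaria parasites that receives it. Anyone who reads "no mutant recovered" as "this gene is essential" will therefore list too many essential genes, however often they repeat the attempt, particularly when few genes are truly needed.

Crystallographers can err in the opposite sense, seeing arrivals. They look for bound molecules wherever a protein crystal departs from the average, but flexible loops differ between crystals anyway, and flood the search with false hits. Both methods leave no category for an uninteresting discrepancy.

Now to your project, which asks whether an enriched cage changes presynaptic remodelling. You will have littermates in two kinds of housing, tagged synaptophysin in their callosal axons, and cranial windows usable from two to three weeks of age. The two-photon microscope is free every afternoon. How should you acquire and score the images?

You must decide what it means when something is missing from one picture or extra in the next. If that always means an event, commonplace fluctuations get counted with the real changes. A punctum that wanders leaves a gap, as misleading as the missing mutant, and turns up elsewhere, like the shifted loop. Matching across afternoons would exaggerate turnover, and an effect of housing on mobility could be published as synapse replacement.

The crystallographer can often steady the loops by adding the protein's cofactor. You cannot hold puncta still, so your measurements must tolerate motion. At this age they travel, split and merge within minutes, and even the large ones cannot be trusted to stay put.

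Each day, find the same volume by its vessel shadows, count with unchanged settings, and compare net density change between groups, allowing for fields that share a mouse. For single puncta, film both groups at matched ages, one stack per 30 seconds for up to 30 minutes, and compare the fractions moving, splitting and merging.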